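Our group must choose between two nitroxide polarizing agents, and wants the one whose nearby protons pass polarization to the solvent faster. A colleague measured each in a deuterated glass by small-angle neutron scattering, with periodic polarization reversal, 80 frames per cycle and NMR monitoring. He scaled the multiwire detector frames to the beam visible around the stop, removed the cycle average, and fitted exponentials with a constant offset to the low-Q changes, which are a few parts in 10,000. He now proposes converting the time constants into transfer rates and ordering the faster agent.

The ranking should wait, because those time constants may partly belong to the detector. Multiwire pixels can oscillate with the frame sequence by several parts in 10,000, each row at a different phase. Leaked beam passes this oscillation along its wires into the low-Q region. It survives removal of the average, and adding it to a real response changes the apparent delay. A constant offset cannot absorb it.

First, drop the scaling to the beam, where the same oscillation poses as transmission. For 3 mm of 94% deuterated glass, the true change is ΔT/T ≈ 0.1ΔP, with ΔP the bulk polarization change from NMR. The spot can vary tens of times more than that.

Next, inspect the image, minimize leakage and obtain the essential missing measurement, a matched solvent blank. It needs the samples' microwave cycle, trigger, frames, geometry and beamstop, and comparable counts. If the stop moves, repeat the samples too. A dilute sample can serve as the blank, but removes some signal.

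Put all runs on the same scale and subtract each one's cycle average to obtain Z(Q,k) for frame k. With M = 80, evaluate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), adding harmonics only where residuals require them. Plot atan2(S,C) for bright pixels, where regular row-to-row steps point to the detector. Also compare radial averages along rows crossing the leak with strips clear of it, which should agree for an isotropic glass.

Then subtract the blank's C and S from each agent's at every Q, and refit. This presumes unchanged detector behaviour between runs.

Finally, fit each agent's unsubtracted Z using the signal model plus a background smooth in both Q and time. Include polarization-dependent incoherent scattering, with bulk polarization constrained by NMR. Time constants can be sensitive to the route even when amplitudes agree, so rank the agents only if their gap exceeds that systematic uncertainty and the counting error.

Experience of this effect is limited to one detector. The blank will show whether it matters on ours.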